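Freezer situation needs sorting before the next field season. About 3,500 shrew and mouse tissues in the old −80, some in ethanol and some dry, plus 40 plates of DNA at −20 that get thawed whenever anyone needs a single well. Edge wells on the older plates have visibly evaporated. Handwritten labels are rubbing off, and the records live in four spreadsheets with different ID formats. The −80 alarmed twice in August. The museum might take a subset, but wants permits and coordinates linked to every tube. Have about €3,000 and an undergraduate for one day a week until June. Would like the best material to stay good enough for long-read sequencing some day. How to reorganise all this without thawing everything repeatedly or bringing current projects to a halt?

Secure the best tissues first: move dry-frozen samples from key species and localities to a reliable −80, since they are your best long-read prospects. Then work box by box.

- Budget roughly €800 for servicing and a remote alarm, €1,400 for a printer, cryolabels, scanner and tubes, and €800 for dry ice and seals.
- Merge the spreadsheets, giving each tube a unique barcode linked to old IDs, permits and coordinates. Get the museum's template first.
- Have the student photograph and relabel about 150 tubes weekly on dry ice, faintest first, using labels made for frozen surfaces.
- Thaw each DNA plate once, when next needed, to make a foil-sealed archive and a working copy at 4°C. Rehydrate evaporated wells in low-EDTA TE and test by PCR.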